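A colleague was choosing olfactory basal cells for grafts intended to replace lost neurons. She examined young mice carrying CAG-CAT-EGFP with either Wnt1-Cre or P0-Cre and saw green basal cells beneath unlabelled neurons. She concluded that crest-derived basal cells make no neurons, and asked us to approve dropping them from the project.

Labelled progenitors without their expected progeny should raise doubts about the reporter, which both crosses share. CAG-CAT-EGFP can miss these neurons with either driver, whereas P0-Cre with ROSA26-lacZ marks a subset. Keep the candidates until you have made that cross and co-stained for β-galactosidase and OMP. Accept an absence only if the reporter recombines when your Cre acts and, after germline recombination, labels nearly all neurons in age-matched mice. Not every lab sees the same pattern, so compare both reporters yourself, using antibodies for each.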